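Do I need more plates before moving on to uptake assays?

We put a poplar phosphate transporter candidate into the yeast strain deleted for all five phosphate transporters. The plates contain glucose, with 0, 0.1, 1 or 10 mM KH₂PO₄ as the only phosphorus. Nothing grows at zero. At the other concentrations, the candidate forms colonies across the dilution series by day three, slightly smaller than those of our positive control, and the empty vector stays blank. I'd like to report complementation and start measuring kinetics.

You can go ahead with the plates you have. Extra plates are useful when a candidate shows little or no rescue on inorganic phosphate, because a weak transporter may be unable to cover the cell's needs by itself. In that case, a matched series with 1 mM glycerol-3-phosphate provides background growth against which a small contribution may appear.

Your candidate grows across the dilutions with phosphate as its only source, so it already meets that demand. This is the strongest outcome the plate assay offers, and the supplement would not change your conclusion. The blank empty vector ties growth to the insert, and the zero plate shows that it depends on added phosphate.

Report that the gene complements the mutant. For kinetics, measure initial rates of radiolabeled phosphate uptake over a concentration range, subtract the empty-vector background, and use at least three biological replicates. Don't infer affinity from the slightly smaller colonies, since expression and targeting also affect their size. Any claim about what the protein does in poplar will need evidence from the plant.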